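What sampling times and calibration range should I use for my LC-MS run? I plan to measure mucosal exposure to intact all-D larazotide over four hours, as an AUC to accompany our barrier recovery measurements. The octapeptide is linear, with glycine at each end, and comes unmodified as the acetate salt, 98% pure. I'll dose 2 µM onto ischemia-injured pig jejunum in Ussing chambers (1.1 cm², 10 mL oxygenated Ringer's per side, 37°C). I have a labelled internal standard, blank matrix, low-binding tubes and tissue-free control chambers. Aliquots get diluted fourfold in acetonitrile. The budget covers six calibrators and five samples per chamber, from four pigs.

A 2 µM dose in 10 mL supplies 20 nmol, and fourfold dilution makes the highest expected vial concentration 500 nM. How far it falls depends on just 1.1 cm² of tissue acting on a large bath. The D residues should resist most proteases, although glycine is achiral, so the termini may be less protected than the name suggests. Slow loss is likely, but the design should accommodate substantial trimming by enzymes from injured mucosa.

The AUC will be accurate if a chamber sample and a calibrator of equal concentration give equal responses. Chamber fluid accumulates mucus and protein over four hours, so late samples may suppress ionization more than calibrators do. The co-eluting labelled standard experiences the same suppression, which largely cancels in the ratio, while blank matrix matches the salts. Samples also contain released peptidases, but 75% acetonitrile should stop them at collection. Any peptide that has already lost a glycine is 57 Da lighter and will not be counted as intact.

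Samples also encounter chamber walls and gas bubbles that calibrators never see. Adsorption or evaporation there changes the real exposure and therefore belongs in the AUC, and the tissue-free chambers will show how much change occurs without mucosa. Low-binding tubes limit losses afterward. Five 100 µL withdrawals remove only 5% of the bath and do not themselves alter its concentration.

None of these differences calls for an extra control, leaving only the placement of points. An early sample anchors the starting concentration, and widening intervals capture either an early decline or a nearly flat curve. A hundredfold calibration range covers more than six halvings of the dose, below which the remaining area would contribute little.

Sample the mucosal bath at about 2 minutes, once mixed, and at 30, 60, 120 and 240 minutes. Prepare matrix calibrators at 0.025, 0.1, 0.5, 1, 1.75 and 2.5 µM and dilute them like the samples, giving 6.25 to 625 nM in the vial. Calculate trapezoidal AUCs, treating the pig as the replicate.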